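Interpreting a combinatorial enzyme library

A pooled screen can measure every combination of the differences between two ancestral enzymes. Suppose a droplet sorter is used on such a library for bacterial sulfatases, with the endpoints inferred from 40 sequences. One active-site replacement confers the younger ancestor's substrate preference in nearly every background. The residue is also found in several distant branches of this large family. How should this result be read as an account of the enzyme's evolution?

The screen establishes that the replacement is sufficient in many backgrounds. However, the library takes its list of mutations from the reconstruction, so even exhaustive measurement cannot show that a mutation belongs on that list.

Among flowering-plant methyltransferases, a substitution can work in two reconstructions that show the same shift, yet be absent from the shift's branch in the more densely sampled one. Sparse data probably combine separate later gains, although differences in alignment, tree or model may contribute. Sulfatases could be vulnerable too, and the test is computational.

Enlarge the dataset to all available homologs and repeat the analysis with identical settings. Examine the site's posterior probabilities at both endpoints and count its origins. Use the initial sequences and a few random subsets to assess dependence on sampling, then try another plausible tree or model.

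One stable origin on the branch supports a likely historical cause. An erratic placement leaves timing unresolved. If the origin is later, retain only the claim of sufficiency and screen the differences between the re-estimated ancestors.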